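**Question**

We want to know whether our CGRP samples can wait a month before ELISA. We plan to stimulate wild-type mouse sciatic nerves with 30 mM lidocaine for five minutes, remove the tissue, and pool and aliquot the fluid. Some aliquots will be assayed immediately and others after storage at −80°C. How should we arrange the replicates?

**Best answer**

Your readout lumps together peptide from different release routes, which misleads when one route compensates for another that you have disabled. That happens in TRPA1/TRPV1 comparisons. At 10 mM, losing either channel removes over 90% of release, but at 30 mM wild-type release falls and channel-independent release, partly from calcium stores, conceals the loss.

Your nerves may well use that extra route. However, you are comparing portions of the same fluid after secretion has ended, so the peptide's origin cannot change the answer.

Keep 30 mM. Prepare several independent pools, assay duplicate aliquots of each at both times with fresh standards, and calculate stored-to-fresh recovery, counting each pool as one replicate.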